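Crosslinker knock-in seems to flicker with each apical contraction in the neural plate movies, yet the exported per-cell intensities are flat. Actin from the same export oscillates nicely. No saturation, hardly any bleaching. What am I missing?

Most likely the export is averaging away a redistribution. If the crosslinker moves from a diffuse pool onto the contracting network within the measured region, it brightens locally while the cell's mean barely changes. Your eye picks up that contrast. Actin can still oscillate in the same export if its reporter shows a larger net gain in the apical slices.

To check, take five clearly flickering cells and draw kymographs across their apices from the raw data, with fixed display limits. Foci that brighten while their surroundings dim support redistribution. Then re-export from just the apical two or three planes, following the surface as it moves. Subtract background and measure a small region where actin accumulates, since a mask covering most of the apex still cancels gains against losses. Place it using actin alone and keep it fixed relative to the cell, unless the pulses travel. Local oscillation with a flat whole-cell mean points to redistribution. If the foci are too scattered for that, split each cell into a junctional band and a medial region. For each, measure the pixel standard deviation divided by the mean, or the brightest tenth of pixels relative to the median. Cross-correlate your trace with actin and constriction rate, or average pulses aligned on actin peaks if the knock-in is dim.

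The next possibility is that the export measures the wrong pixels or quantity. An eroded mask can exclude junctional flicker, and a deep projection can bury a thin apical signal under cytoplasm. Overlay the masks on the crosslinker movie, confirm the channel, and compare one hand-drawn region with the exported values. Check whether you have mean or integrated intensity too, because a fixed amount of protein in a shrinking apex looks brighter while its total stays flat. That would indicate concentration by contraction, so plot area, mean and total together before calling it recruitment.

Finally, the flicker itself may mislead. If it vanishes with fixed display limits, it was autoscaling. If it follows the apex moving through focus, a membrane marker should flicker similarly, and you need a slightly deeper stack with surface tracking. Running that marker through the same analysis is worthwhile anyway, since apical folding can also increase patchiness. A crosslinker signal that rises beyond the membrane control is good evidence of real enrichment.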